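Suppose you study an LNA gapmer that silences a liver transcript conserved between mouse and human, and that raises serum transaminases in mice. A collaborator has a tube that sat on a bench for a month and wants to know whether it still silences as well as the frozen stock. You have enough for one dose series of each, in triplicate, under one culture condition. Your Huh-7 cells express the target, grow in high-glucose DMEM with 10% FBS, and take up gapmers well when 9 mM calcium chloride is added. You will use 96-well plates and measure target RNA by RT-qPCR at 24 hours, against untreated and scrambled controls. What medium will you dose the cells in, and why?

The comparison is between two tubes of the same gapmer, with only enough material for one attempt. I need a condition in which knockdown at 24 hours depends on how much active oligonucleotide I add. Unassisted uptake in ordinary medium is often slow and could leave both curves flat, whereas calcium supplementation already works for gapmers in these very cells.

I wonder whether this particular molecule makes that method unsuitable. It raises transaminases in mice, so efficient delivery might injure liver-derived cells and lower RNA nonspecifically. But liver injury in an animal does not imply substantial Huh-7 death within a day, and I expect target cleavage to precede most toxicity. Any distortion should mainly affect the highest doses, while the potency comparison rests on the middle of the curves. That is no reason to sacrifice uptake.

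The species difference is not troubling, since the target is conserved and the cells express it. Calcium can form fine precipitates with the phosphate in DMEM, but those particles probably contribute to delivery, and both samples will encounter them equally. Serum nucleases should do little to an LNA gapmer in 24 hours, while removing serum would change a working system. Nor should calcium rescue degraded material, because helping fragments enter cells does not restore their activity. Saturation could hide a partial loss, but that is a matter of choosing doses.

I will dose in the usual high-glucose DMEM with 10% FBS plus 9 mM calcium chloride, because it is the condition most likely to give two measurable curves by the next day. I will prepare one batch for every well, including untreated and scrambled controls, and extend the matched dilution series low enough to capture partial knockdown. A shift toward higher doses for the bench sample will then indicate lost potency. I am quite confident in this medium, although triplicates may not resolve a small loss.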